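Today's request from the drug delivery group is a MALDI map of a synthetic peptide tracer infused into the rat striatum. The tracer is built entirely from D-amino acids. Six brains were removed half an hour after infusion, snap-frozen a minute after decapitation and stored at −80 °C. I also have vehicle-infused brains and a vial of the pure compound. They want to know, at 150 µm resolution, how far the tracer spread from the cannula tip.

Peptide imaging in snap-frozen brain makes me stop and think about degradation. It is a problem for endogenous targets such as dynorphins, enkephalins and nociceptin, which brain peptidases cleave until the tissue freezes and probably again after thaw-mounting. For those, I would want fresh brains stabilized at 95 °C before freezing.

This tracer, however, contains only D-amino acids, and those enzymes essentially do not cleave such a chain. Heating would have nothing to protect, and nobody is asking about native peptides. The frozen brains are suitable as they are, so I will proceed normally.

I will cut serial cryosections through the cannula track, thaw-mount them on conductive slides, dry them and spray matrix evenly. The pure compound will establish which ion to follow, and the vehicle brains will show whether anything in the tissue overlaps it. Then I will acquire at 150 µm, apply root-mean-square normalization and plot tracer intensity against distance from the tip for each rat. I will report the spread as the distance over which signal stays above the vehicle background.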